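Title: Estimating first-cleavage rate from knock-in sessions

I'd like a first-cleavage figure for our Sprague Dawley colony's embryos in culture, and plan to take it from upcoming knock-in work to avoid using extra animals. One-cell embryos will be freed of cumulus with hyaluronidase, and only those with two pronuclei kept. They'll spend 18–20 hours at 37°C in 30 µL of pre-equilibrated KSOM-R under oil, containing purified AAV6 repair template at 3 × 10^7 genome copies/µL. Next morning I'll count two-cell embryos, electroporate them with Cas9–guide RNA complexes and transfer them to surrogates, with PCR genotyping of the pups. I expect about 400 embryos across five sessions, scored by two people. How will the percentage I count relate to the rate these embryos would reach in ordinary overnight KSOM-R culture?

You count before electroporation and transfer, so the only relevant difference from ordinary culture is the AAV6. Could it block division? Purified AAV does not replicate on its own, this is a modest dose for embryo work, and first cleavage runs largely on maternal stores. Any effect on later development would come after your count, so appreciable bias is unlikely.

With 400 embryos and cleavage near, say, 90%, sampling uncertainty is roughly ±3 percentage points, somewhat more if sessions vary. Your percentage should closely match the ordinary overnight KSOM-R rate, and you can report it as first cleavage among two-pronuclear embryos, noting the culture conditions, without using extra animals.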